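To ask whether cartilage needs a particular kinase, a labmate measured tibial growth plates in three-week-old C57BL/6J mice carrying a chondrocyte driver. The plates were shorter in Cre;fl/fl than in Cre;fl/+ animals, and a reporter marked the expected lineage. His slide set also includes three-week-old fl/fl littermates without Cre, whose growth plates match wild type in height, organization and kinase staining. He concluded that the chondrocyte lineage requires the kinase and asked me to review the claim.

His conclusion holds. This comparison misleads when the loxP insertions themselves cripple the gene, leaving homozygotes deficient throughout the body whether or not Cre is present. His Cre-negative littermates show that this has not caused the defect: they have normal protein and anatomy in the same tissue, at the same age and on the same background. The shortening therefore depends on recombination, and the Cre;fl/+ group accounts for the driver. He should report the difference between his two groups as planned, as evidence of a requirement in the lineage his reporter marks.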